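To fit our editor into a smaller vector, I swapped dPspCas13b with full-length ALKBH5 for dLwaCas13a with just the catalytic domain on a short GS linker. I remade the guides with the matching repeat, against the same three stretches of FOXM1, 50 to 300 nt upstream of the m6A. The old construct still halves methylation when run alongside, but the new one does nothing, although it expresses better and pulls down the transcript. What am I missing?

My best bet is that the guides now need to cover the m6A itself. Full-length ALKBH5 on dCas13b can act far from its guide, but the catalytic domain on a short linker to dLwaCas13a can fail with a spacer just a few nucleotides clear of the site, perhaps because it binds RNA more weakly by itself. So your old positions can give good pulldown without any editing.

1. Retile first. Make two or three unique 28 nt spacers that cover the methylated A, even though ALKBH5 prefers single-stranded RNA. Calling that A position 0, start with the reverse complement of −14 to +13 and shift it a few nucleotides each way. The best position isn't settled and the boundary may vary by site, so include an adjacent guide as a likely negative. Read out at 48 hours alongside the old construct, expecting partial removal, and confirm hits with an H204A fusion, since an overlapping guide could block methylation or disturb the assay.
2. Check that the domain is active. It should span roughly residues 66 to 292. Overexpress it unfused beside full-length ALKBH5 and measure the same site. If only full-length works, extend the boundaries.
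3. Compare localisation by staining. Truncation can change where the fusion goes, and pulldown can reflect binding after lysis. Match the old construct's NLS or NES.
4. If those check out, try a 16 to 32 residue XTEN linker or the other terminus.

The fallback is to put the catalytic domain on C-terminally truncated dPspCas13b, testing overlapping guides beside your originals, since the reach may change there too. LwaCas13a is no smaller than PspCas13b, so your space saving came from trimming ALKBH5 anyway.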